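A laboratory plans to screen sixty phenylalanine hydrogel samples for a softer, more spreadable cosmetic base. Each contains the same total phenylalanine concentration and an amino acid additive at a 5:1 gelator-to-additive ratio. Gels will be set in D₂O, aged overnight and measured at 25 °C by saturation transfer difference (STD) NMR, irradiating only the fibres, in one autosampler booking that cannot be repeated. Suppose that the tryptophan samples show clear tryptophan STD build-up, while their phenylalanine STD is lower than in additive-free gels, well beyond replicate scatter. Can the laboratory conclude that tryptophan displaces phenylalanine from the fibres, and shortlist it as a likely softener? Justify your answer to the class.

To get from these spectra to a softener, I need tryptophan to contact the fibres, lower phenylalanine STD to mean less phenylalanine in them, and that loss to weaken the gel. With only the fibres irradiated, I accept the tryptophan build-up as evidence of contact. Noise is excluded by the replicates, and solvent, ageing and temperature are matched.

The second step troubles me. Phenylalanine locked in a fibre is too broad to see by solution NMR. STD reports molecules that pick up saturation there and return to solution before it relaxes, so it depends on exchange rate, accessible surface and the size of the free pool. Fixing total phenylalanine fixes none of these.

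Could I get the same result from a stiffer gel? Suppose tryptophan binds to fibre surfaces and stabilises them, slowing phenylalanine release and bridging neighbouring fibres. Exchanging tryptophan would show clear STD. Phenylalanine would carry less saturation into solution, even with as much or more of it in a better-connected network. That reproduces both observations with no displacement, and I would be shortlisting a stiffener.

What separates these cases is dissolved phenylalanine. Net displacement should raise it, whereas stabilisation should leave it unchanged or lower. I could try the STD reference spectra, but incomplete relaxation and any relaxation filter make their integrals unreliable. A fully relaxed proton spectrum against a calibrated reference takes only minutes per sample, and it has to be scheduled now because the booking cannot be repeated. Even confirmed displacement would leave softness open, since that also depends on how the fibres connect.

I would tell the class that the conclusion does not follow, and that it risks selecting an additive with the opposite effect. The laboratory should add quantitative proton spectra for all samples to the booking, and shortlist tryptophan only if rheometry on gels made in ordinary water shows a lower modulus and yield stress.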